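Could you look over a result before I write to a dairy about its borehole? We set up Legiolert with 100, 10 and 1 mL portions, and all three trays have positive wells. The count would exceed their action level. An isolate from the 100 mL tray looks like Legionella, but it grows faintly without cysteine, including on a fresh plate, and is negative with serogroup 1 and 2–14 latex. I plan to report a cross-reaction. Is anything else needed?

Yes, please report it as presumptive L. pneumophila while you establish the species. Certain environmental strains combine persistent, faint growth without cysteine with negative latex reactions, so your results cannot exclude it. How common they are is uncertain.

1. Pellet 1 mL of positive well fluid for two minutes at 13,000 × g. Take it up in 200 µL of water, heat for ten minutes at 95°C, and use 1 µL per 10 µL mip qPCR.
2. Because the action level is at stake, seek agreement from duplicate MALDI-MS on your isolate. At least one score must exceed 2.00, and "no identification" is inconclusive.
3. Confirm L. pneumophila if either method identifies it, and include the cysteine and latex findings. A mip-positive, srkA-negative result means non-serogroup 1.
4. If that well fails, try the other positive wells, including those in the 10 and 1 mL trays, where competing organisms may interfere less.

Report a cross-reaction only if those fail too, preferably with the responsible organism identified, such as Stenotrophomonas maltophilia.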